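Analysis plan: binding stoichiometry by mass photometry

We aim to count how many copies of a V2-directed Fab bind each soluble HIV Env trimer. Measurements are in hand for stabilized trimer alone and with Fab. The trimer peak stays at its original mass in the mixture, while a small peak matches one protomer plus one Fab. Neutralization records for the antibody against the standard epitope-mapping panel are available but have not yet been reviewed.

First, we will check whether N156 loss improves neutralization. If so, we will measure stoichiometry on an otherwise stabilized N156Q trimer retaining N160. The present peaks need not mean Fab-driven dissociation, because the epitope may require an assembled, occluded-open trimer, which removing this apex-stabilizing glycan should favor. Some N156 mutants bind PGT145 poorly and form more non-native particles, so we will test binding before PGT145 purification and verify intact trimers by EM before adding Fab. Since support is limited to sparse EM evidence, we will run the matched parent alongside.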